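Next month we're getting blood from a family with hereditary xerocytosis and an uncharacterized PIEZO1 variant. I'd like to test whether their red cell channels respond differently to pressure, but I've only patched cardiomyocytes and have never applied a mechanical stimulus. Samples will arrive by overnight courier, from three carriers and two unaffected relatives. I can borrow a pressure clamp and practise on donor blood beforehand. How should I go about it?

I'd use cell-attached recordings and measure both pressure sensitivity and kinetics, since many xerocytosis variants mainly slow inactivation.

Request heparin or ACD blood, shipped cool but unfrozen alongside an unrelated control, and record blinded within two days of arrival. Stagger shipments if possible, each with a control. Practise on equally aged blood, because sealing will be the hard part.

Wash the cells three times and settle them sparsely on lightly polylysine-coated glass. Start with polished 10 to 15 megohm pipettes, saline in the pipette, and a high-potassium, low-calcium bath to limit Gardos-driven shrinkage. Seal with only a few mmHg, as red cells easily disappear up the tip.

Zero the pressure clamp, hold the patch at -80 mV (pipette +80), and apply 500 ms steps from 0 to -80 mmHg in 10 mmHg increments, 15 seconds apart. Expect blank patches and occasional openings of about 2 pA. Average 20 or more repeats at one pressure for kinetics, including closure after release. Aim for ten active patches each, treating the person as the replicate. Yoda1 at 10 µM helps identify the channel, but use separate patches because it slows inactivation.

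If channels prove too scarce, compare variant and wild type in PIEZO1-knockout HEK293T cells. Start that cloning now, since it also tests whether the variant itself is responsible.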